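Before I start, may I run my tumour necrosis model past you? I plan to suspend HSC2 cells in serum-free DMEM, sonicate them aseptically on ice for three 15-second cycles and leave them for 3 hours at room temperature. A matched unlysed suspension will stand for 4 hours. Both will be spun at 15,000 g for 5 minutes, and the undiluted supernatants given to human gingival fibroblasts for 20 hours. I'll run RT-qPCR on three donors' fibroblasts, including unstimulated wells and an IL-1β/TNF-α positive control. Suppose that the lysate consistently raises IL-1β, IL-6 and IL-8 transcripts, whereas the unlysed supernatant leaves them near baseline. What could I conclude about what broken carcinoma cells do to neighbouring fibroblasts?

My first thought is whether anything besides released cell contents could separate the two supernatants. Sonication could introduce endotoxin from the probe, or release mycoplasma products that would otherwise pellet with the cells. Gingival fibroblasts can respond to both. However, a consistent response would need a repeatedly dirty probe or an infected line, and serum-free conditions blunt endotoxin sensing. With clean equipment and mycoplasma-negative cells, I think this is unlikely, and sonicated medium alone would be a cheap check on the probe.

I also wonder whether carcinoma RNA in the lysate could be mistaken for fibroblast transcripts. Enough would have to survive three hours with liberated RNases, twenty hours in culture and removal of the medium to rival the fibroblasts' own RNA. That seems implausible, particularly if you rinse before extraction.

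Then there is the extra hour for the unlysed cells. It gives them more time to secrete or leak stimulants, so it would slightly narrow the difference and could hardly create it.

I would conclude that broken HSC2 cells release material that induces inflammatory gene expression in gingival fibroblasts, and that intact cells release too little of it over this period to do the same. That supports the idea that necrotic carcinoma cells can provoke neighbouring stroma. The active material could be soluble or in small membrane fragments, since both survive your spin. I would keep the claim to transcripts after mechanical lysis, because cytokine secretion, the responsible molecule and specificity to cancer cells would each need their own experiment.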